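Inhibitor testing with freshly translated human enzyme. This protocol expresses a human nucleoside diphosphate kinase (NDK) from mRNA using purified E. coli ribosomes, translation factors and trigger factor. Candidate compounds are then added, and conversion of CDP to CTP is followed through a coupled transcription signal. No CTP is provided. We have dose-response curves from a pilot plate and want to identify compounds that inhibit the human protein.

The usual preparation merely omits purified NDK. That leaves bacterial NDK in other components, so the curves may partly describe the wrong enzyme.

1. Exclude trigger factor as well. Its NDK activity can survive stringent repurification, and translation does not require it. If folding does, use a verified clean batch.
2. Run the other tagged proteins through two affinity columns with high-salt, nonionic detergent washes, because trace impurities matter.
3. Wash ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100 to strip carryover, then exchange into low-salt buffer.
4. Check components before and after cleaning by measuring ATP formed from ADP and CTP. Controls lacking CTP expose myokinase.
5. Compare the finished mixture with a blank and NDK standards, and require an mRNA-dependent signal before testing compounds.
6. Allow for reduced translation, and reserve less purified mixture for expression checks.

Support comes from one laboratory, so validate your own batches, including background CTP formation with and without creatine kinase and myokinase individually.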